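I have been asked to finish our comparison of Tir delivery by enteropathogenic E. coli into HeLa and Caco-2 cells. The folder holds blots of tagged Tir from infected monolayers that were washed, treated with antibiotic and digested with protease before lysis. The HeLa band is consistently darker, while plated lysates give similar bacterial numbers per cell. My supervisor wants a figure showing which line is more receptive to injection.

What could survive that digestion? Injected Tir would, but so would Tir held or secreted by engulfed bacteria. This organism stays mostly outside, yet uptake could differ severalfold between lines. Plating pooled both populations, so dividing by colonies won't help.

I need chamber slides matching the blot's medium, dose and duration, plus an earlier time point. I'll stain surface bacteria on intact cells, then fix, permeabilize and stain all bacteria in another color, along with the tag and actin. Bacteria bearing only the second color are internal. I'll count both classes in about 150 cells per condition across independent infections, watching for Tir around internal bacteria.

Then I'll calculate HeLa/Caco-2 ratios for the band, internal bacteria per cell and external bacteria per cell. If the band follows the internal ratio, my legend will say that more cell-associated Tir accompanies more internalization. That would be a correlation, leaving an additional injection difference possible. If uptake is similar or negligible, injection remains a reasonable reading. Any other strain will need its own counts.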